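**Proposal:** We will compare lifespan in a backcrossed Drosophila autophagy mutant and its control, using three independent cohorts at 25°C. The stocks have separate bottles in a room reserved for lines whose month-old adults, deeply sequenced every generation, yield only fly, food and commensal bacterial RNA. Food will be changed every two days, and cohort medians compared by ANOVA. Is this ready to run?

**Review:** A comparison between separately maintained stocks risks assigning one stock's private burden to the gene. In fly longevity work, that burden may be symptomless Nora virus, which probably shortens a control's life enough to make a mutant appear 30–60% longer-lived. Neither backcrossing nor repeated cohorts would reveal it.

This requires a virus to be living undetected in at least one stock. Nora is an RNA virus, most abundant in older flies, and deep sequencing of month-old adults would reveal it. The room's rule therefore excludes infected lines, including neighbors that might pass it on, and testing every generation covers reinfection. These stocks already meet the standard that bleaching and retesting are meant to achieve. Run the cohorts as proposed.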